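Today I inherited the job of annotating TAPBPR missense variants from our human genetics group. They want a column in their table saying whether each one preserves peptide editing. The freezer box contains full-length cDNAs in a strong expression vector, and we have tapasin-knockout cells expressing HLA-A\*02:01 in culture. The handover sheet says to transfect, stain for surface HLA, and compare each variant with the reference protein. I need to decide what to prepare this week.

I should reclone the luminal domains onto the HLA-G transmembrane domain, allowing surface expression, before classifying anything. Otherwise I could call a defective variant normal: natively anchored TN6 cannot bind folded MHC-I but still rescues, probably through chaperoning of nascent molecules.

I will first try reference and TN6 in both formats, calculating (mutant − vector)/(reference − vector) from fluorescence. TN6 should stay high natively and approach zero in the chimera. Evidence beyond one cell line is lacking, so I need to see that contrast in ours before using rescue as an editing proxy.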